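A Rho pull-down is meant to report how much of that signalling protein is switched on in cells. I read that in blood vessel lining it can miss the regulator DLC1 entirely. DLC1 blocks activation at the bottom membrane, but the extract includes active Rho from everywhere else.

Kidney cells lacking the protein Rac1 pose a similar problem in time. Their RhoA is overactive just before division, yet a mixed culture can look normal, because most cells are at other stages. In both, the responding fraction is swamped by whatever is collected with it.

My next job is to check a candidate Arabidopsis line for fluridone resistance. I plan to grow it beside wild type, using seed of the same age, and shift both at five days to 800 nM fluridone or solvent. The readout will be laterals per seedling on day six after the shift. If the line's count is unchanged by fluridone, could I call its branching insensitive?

I would be pooling across both place and time, since the upper root predates the drug and the lower root develops in it, and such pooling mutes a confined response. The upper root is my bottom membrane, and the first days of exposure are my brief stage before division. The match is imperfect, though. The rest of my sample can subtract as well as dilute, so isolating one part won't do. A fully sensitive line could give a flat total, and I'd wrongly call it resistant.

In wild type, fluridone really increases lateral number on pre-existing root, apparently by raising auxin for a while, and decreases it on subsequent growth. I need to test both responses. I'll mark the tips at the shift, image every day, and take counts and lengths above and below the marks at three to four days. I'll call the branching insensitive only if both zones stay close to the line's own solvent controls while wild type shows the gain above and the loss below.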